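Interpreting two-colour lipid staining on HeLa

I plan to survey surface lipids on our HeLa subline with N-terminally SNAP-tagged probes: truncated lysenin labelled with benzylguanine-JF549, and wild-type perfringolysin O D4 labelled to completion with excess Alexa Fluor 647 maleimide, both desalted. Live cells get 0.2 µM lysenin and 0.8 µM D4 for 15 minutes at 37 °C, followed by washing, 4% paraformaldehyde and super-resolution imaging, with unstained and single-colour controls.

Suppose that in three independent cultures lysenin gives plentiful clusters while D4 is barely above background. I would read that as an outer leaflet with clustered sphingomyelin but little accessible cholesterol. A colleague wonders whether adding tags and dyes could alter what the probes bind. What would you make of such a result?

If your reading proved wrong despite clean controls, the likeliest culprit would be a fluorescent probe that could no longer bind. Unstained and single-colour samples reveal background and bleed-through, but neither shows that D4 is active.

The SNAP-tags are unlikely to be responsible. Both probes tolerate N-terminal fusions, and benzylguanine puts JF549 on the tag, away from lysenin's binding surface. Your plentiful lysenin signal fits that.

The maleimide is different. Wild-type D4 has one cysteine, Cys459 in full-length numbering, in the conserved undecapeptide at its membrane-contacting tip. Modifying this thiol is what inactivates the classically "thiol-activated" cytolysins. Labelling to completion puts a bulky, negatively charged dye there on essentially every molecule, which should severely impair membrane binding. Desalting won't reverse that, and the preparation will still look brightly labelled. A real shortage of accessible cholesterol is possible, since D4 binding has a steep threshold, but functional D4 normally stains HeLa cells.

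I would therefore read the weak signal as probable probe inactivation and draw no conclusion about cholesterol. The lysenin result still supports clustered sphingomyelin. Label fresh D4 through its SNAP-tag with benzylguanine-Alexa Fluor 647, leaving the cysteine untouched, and compare both preparations on cholesterol-rich and cholesterol-free liposomes or on cholesterol-loaded and depleted cells. Only if a demonstrably active probe still fails to stain your untreated subline would I infer low accessible cholesterol.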